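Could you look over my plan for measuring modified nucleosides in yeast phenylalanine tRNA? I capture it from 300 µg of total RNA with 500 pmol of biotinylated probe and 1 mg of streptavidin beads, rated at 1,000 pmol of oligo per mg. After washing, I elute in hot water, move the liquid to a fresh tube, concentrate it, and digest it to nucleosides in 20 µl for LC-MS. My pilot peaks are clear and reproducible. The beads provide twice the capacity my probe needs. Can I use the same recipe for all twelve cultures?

Yes, keep your recipe. Spare beads become a concern when RNA is digested directly on them in a small volume, where they may hinder the enzyme or hold back the product. You elute the tRNA and transfer it first, so the beads never meet the enzymes or the released nucleosides. A twofold capacity margin is an ordinary choice for that workflow.

1. Use 300 µg of RNA, 500 pmol of probe and 1 mg of beads for each culture, with the washes from your pilot.
2. Elute at the same temperature and for the same time throughout. Collect the liquid while it is hot so that the tRNA does not reanneal, leaving the pellet behind.
3. Concentrate and digest as before, and process an unrelated-probe control alongside to reveal background RNA.
4. Identify peaks against nucleoside standards, and express each modification relative to an unmodified nucleoside in the same digest to allow for differences in yield.

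With clear, repeatable peaks already in hand, you have no reason to delay the cultures to optimize bead mass.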